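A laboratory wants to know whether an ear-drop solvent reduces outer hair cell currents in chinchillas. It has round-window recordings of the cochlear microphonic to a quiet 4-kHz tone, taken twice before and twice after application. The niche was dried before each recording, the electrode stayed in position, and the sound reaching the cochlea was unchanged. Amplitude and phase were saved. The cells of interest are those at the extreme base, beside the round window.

A hasty decision to reject these single-tone recordings would throw away the right measurement. The reason follows from how the voltage arises.

Each hair cell contributes a current with amplitude a and phase φ, weighted by a factor w that falls with distance from the electrode:

CM = Σ w × a × exp(iφ).

Near a tone's traveling-wave peak, φ changes rapidly from cell to cell, so the terms largely cancel. For a 4-kHz tone in chinchillas, isolating that region with a nearby suppressor tone leaves a residual about 18 dB below the total, despite the ripples it causes. Someone studying the 4-kHz place would do better to suppress at 4 kHz and probe about an octave lower. That residual is roughly 8 dB down and reflects the suppressor's place.

Here, however, the target cells lie beside the electrode and are tuned far above 4 kHz. The wave is long as it passes them, so φ is nearly constant and comes outside the sum:

|CM| ≈ Σ w × a, summed over the base.

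Their currents add, and they carry the largest weights. With those weights unchanged, the ordinary microphonic tracks their output, and no suppressor is needed.

1. Extract the complex 4-kHz amplitude from each recording.

2. Average the two baseline values, and separately average the two later values.

3. Estimate noise from half the difference within each pair, and confirm that the responses stand clearly above it.

4. Calculate the change as 20 × log10(|CM after| / |CM before|). A fall of 6 dB would mean that the weighted current had roughly halved.

5. Compare the change with the variation between repeats, then summarize across animals.

Report the result as a change in basal outer hair cell output. It says little about cells farther along the cochlea, which the laboratory did not ask about.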